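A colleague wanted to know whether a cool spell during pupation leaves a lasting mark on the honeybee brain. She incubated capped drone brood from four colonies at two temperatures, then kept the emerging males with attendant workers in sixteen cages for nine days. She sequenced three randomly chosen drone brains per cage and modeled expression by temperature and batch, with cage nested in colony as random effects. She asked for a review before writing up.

Keep cage and colony in the model, as she has, since cagemates are not independent replicates. Nine days of caging would raise another concern if the brains came from workers. By then, some workers are forager-like while others remain nurse-like, and a chance imbalance can imitate a treatment effect, which calls for sorting them by cuticular hydrocarbons before sequencing. Her brains all came from drones, which neither nurse nor forage, and the attendants contributed no tissue. Her random sampling and model are sound, and she can write up as planned.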